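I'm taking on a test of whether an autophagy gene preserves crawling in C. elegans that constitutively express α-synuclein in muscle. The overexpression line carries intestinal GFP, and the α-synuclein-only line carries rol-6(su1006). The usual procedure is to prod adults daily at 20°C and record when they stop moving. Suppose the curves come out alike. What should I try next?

Before reaching for a stronger promoter, I should notice that the two lines are flagged in different ways. A flag can affect performance, and matching results may then conceal two separate effects, one in each group.

If the autophagy gene delays immobility in one line while something associated with rol-6 delays it in the other, I would wrongly write the gene off. There are grounds to wonder. In inducible muscle Aβ assays, Rollers paralyze later than intestinal GFP strains bearing the same construct, so a Roller control can hide real protection. With the cause unknown, and a different protein expressed constitutively, that is only a lead here.

My next step is the one that the Aβ assay requires, which is to compare strains that share a marker. I'll obtain an α-synuclein-only line with intestinal GFP in the same background, and confirm similar expression by immunoblot. I'll run all three lines together at least three times, with over 100 worms each. The two controls should show whether the Roller runs late, and the two GFP lines will be my test of the gene.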